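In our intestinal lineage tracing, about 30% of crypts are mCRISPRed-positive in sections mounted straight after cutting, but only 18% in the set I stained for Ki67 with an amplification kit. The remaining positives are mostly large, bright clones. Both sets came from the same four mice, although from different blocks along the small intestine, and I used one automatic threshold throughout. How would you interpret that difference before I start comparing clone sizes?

I'd treat the drop as a probable detection artefact and hold off comparing sizes. Being left with large, bright clones is what you'd expect if staining dimmed mCRISPRed and weaker cells fell below your fixed threshold. That could inflate mean clone size by removing small clones, while also trimming the survivors.

The likeliest culprits are the peroxide block, if your kit uses HRP, and heat retrieval, which is common for Ki67 and can denature the reporter. Even a mild 0.3% block can roughly halve mCRISPRed fluorescence, and 3% can remove most of it, though the loss in your sections may differ. The other real possibility is regional variation, since recombination often differs along the small intestine and your blocks weren't matched. Thresholding could also contribute: if the algorithm recalculates for each image, extra background or Ki67 bleed-through can raise the cutoff. mCRISPRed is excited by blue light, so check this particularly if you used a green dye.

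The quickest test is to cut adjacent sections from one block per mouse, mounting one directly and staining the other. If both give the same frequency, region is the likely explanation. If the stained one is lower, inspect the raw images for dim clones and compare background-subtracted intensities. Then give further sections retrieval alone or peroxide alone to find the damaging step. Meanwhile, check whether all four mice show the drop and whether it tracks block position.

For the next run, I'd use an ordinary far-red secondary with no peroxide block, since Ki67 in crypts rarely needs amplification, and try it without retrieval if these are cryosections. If retrieval or peroxide at any usual strength is essential, image the reporter first and align the Ki67 images using DAPI. Antibody detection of the reporter may also rescue your existing slides, but mCRISPRed comes from the mRuby family, so don't assume a standard anti-DsRed or anti-mCherry will recognise it.

For now, measure clone sizes in the directly mounted set, within matched regions and with the mouse as your replicate. Lowering the threshold won't recover cells whose fluorescence has gone.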